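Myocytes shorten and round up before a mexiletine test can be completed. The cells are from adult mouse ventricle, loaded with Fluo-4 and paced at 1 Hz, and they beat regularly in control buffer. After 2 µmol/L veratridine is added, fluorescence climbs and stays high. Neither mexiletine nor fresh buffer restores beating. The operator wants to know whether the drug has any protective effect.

The likely cause is excess veratridine, so these runs cannot judge mexiletine. Pacing lets a small sodium leak build into a large calcium load, and doses suited to channel recordings make that overload irreversible. Flush the lines, take fresh cells, and cut the concentration a hundredfold to 20 nmol/L. Expect peaks between stimuli within minutes, and count them in uninterrupted recordings. Treat this dose as provisional, since supporting data are sparse. Decrease it if rounding recurs, or increase it gently if beating stays regular. Retest mexiletine when extra peaks persist and cells survive a full-length run.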